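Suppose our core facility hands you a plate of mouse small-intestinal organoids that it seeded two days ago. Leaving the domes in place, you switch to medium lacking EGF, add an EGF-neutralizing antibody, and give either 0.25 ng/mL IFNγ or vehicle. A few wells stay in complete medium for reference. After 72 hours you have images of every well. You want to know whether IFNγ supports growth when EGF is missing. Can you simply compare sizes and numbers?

Freshly broken intestinal tissue responds to IFNγ differently from tissue that has recovered. Dose mouse fragments within minutes of mechanical passage, and fewer become organoids, even at this low concentration. Such a loss could hide the very growth support you are looking for, and subtracting a vehicle control would not bring it back. This is why a growth assay allows at least 90 minutes before any IFNγ is added.

So ask yourselves when this tissue was last broken. It was at the facility, two days before treatment. You changed only the liquid above the domes, which left the organoids intact. Nor does 72 hours reach the five-day exposure at which stem cell depletion becomes a concern.

Yes, then, you can make the simple comparison. Measure viable number and area in each well, and compare IFNγ with vehicle among the wells deprived of EGF. Larger or more numerous organoids with IFNγ would indicate support, and the complete-medium wells show you how close that comes to normal growth.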